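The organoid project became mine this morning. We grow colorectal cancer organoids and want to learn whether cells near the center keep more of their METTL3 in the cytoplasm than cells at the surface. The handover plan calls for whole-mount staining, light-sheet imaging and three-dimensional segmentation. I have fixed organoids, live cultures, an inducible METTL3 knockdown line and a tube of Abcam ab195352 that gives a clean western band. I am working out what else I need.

First, I need a different primary antibody. My question depends on cytoplasmic signal, which ab195352 largely fails to give in immunofluorescence. Light-sheet optics cannot change what binds, so center and surface might both look nuclear regardless of the truth. Neither a good western nor a successful knockdown would warn me.

I will order Proteintech 15073-1-AP and titrate it against the knockdown, judging both compartments. For a positive control, I will try WTAP depletion and verify the shift by blotting whole-cell lysates and fractions, with purity markers. Bulk fractions lose spatial information, but they can tell me whether staining moves in the right direction. If possible, I will also put tagged METTL3 into depleted cells and compare the two stains under our fixation. The antibody evidence is from just one lab, so I need these checks in organoids.

Once cytoplasmic detection is confirmed, I will divide background-subtracted nuclear mean by background-subtracted cytoplasmic mean for each cell, then plot the ratio and both intensities against depth. The Abcam tube can serve for the blots.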